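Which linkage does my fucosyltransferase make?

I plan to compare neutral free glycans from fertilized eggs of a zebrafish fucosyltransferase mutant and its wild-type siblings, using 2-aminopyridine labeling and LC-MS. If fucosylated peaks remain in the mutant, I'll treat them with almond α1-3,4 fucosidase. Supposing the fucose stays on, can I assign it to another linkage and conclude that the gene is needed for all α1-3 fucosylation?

Fucose survives a digest either because its linkage is wrong for the enzyme or because the enzyme fails on that glycan. On zebrafish egg glycans that appear to be capped with Galβ1-4Gal, α1-3 fucose can survive almond fucosidase, although the evidence is only descriptive.

Check your compositions for hexoses exceeding the core plus one galactose per antenna, which may indicate caps. Exclude α1-3 fucose only if your digest demonstrably removes it from a capped standard, or an independent method such as NMR excludes it. Otherwise, report "resistant, unresolved" and withhold the conclusion about your gene.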